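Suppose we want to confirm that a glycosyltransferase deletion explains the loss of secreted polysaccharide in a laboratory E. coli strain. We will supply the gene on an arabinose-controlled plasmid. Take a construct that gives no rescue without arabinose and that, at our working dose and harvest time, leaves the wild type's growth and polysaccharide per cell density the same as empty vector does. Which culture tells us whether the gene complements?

You would ordinarily look at the induced culture, so consider when that misleads. With the Erwinia amylovora gene EAMY_2231 on pBAD18, secretion returns without any arabinose, yet stays near the mutant level on induction. Inducing that construct pulls down the wild type's output too. Anyone reading only the induced flask would dismiss the correct gene.

Now look at our construct. It gives no rescue uninduced, so there is no rescue in that flask for us to overlook. And at the dose we will use, it costs the wild type neither growth nor polymer. The harm that would make an induced result misleading is absent, and only the induced culture tests the expressed gene.

So we proceed in the ordinary way. Grow the mutant with the gene, the mutant with empty vector, and the wild type with empty vector, all with arabinose and without glucose. Harvest them together and measure secreted polysaccharide per cell density. If the induced gene reproducibly brings the mutant back toward the wild type, call it complementation.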